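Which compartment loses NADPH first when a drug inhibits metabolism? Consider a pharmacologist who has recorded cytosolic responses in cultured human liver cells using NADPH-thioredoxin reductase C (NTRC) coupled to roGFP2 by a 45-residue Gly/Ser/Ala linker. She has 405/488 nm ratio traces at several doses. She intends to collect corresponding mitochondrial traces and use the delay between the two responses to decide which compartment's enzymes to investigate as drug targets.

Shorten the linker to 30 residues when building the mitochondrial sensor. The whole comparison depends on the two reporters occupying different compartments, and the 45-residue fusion can stay in the cytosol even when given a presequence. Both sets of traces would then describe the same pool. Their agreement would suggest, without any real basis, that the drug affects both compartments simultaneously.

The shorter fusion accumulates in mitochondria and retains essentially the same response to NADPH. Its parts, in order, are the human cytochrome c oxidase subunit 8 presequence, NTRC with both catalytic domains, the 30-residue Gly/Ser/Ala linker and roGFP2. Prepare the original length with that presequence too, as a reference. A stronger presequence or a different linker composition is an unproven substitute for shortening. The cytosolic reporter can remain as it is.

Establish location before measuring any delay. View each variant together with a mitochondrial marker, and use protease protection where matrix residence must be demonstrated. Fluorescence spread through the cytosol signals a targeting defect, whereas its absence may also reflect low expression or breakdown. This check matters because the guidance on length is qualitative and drawn from a single sensor. Its mechanism is unexplained, and exact sequence may play a part.

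Next, establish that the localized protein reports NADPH. Add NADPH to purified dimer, the responsive form, and manipulate NADPH supply in cells. Include a control with the same linker and all four NTRC active-site cysteines converted to serines. Peroxide and dithiothreitol affect this control as well, so responses to them say nothing about NADPH sensing.

Last, calibrate each reporter by full reduction and oxidation in its own compartment, and compare drug traces with untreated cells imaged for equally long. Mitochondrial drift in nutrient-poor buffer could otherwise masquerade as an early drug effect. Only then should the order of responses guide the search for a target.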